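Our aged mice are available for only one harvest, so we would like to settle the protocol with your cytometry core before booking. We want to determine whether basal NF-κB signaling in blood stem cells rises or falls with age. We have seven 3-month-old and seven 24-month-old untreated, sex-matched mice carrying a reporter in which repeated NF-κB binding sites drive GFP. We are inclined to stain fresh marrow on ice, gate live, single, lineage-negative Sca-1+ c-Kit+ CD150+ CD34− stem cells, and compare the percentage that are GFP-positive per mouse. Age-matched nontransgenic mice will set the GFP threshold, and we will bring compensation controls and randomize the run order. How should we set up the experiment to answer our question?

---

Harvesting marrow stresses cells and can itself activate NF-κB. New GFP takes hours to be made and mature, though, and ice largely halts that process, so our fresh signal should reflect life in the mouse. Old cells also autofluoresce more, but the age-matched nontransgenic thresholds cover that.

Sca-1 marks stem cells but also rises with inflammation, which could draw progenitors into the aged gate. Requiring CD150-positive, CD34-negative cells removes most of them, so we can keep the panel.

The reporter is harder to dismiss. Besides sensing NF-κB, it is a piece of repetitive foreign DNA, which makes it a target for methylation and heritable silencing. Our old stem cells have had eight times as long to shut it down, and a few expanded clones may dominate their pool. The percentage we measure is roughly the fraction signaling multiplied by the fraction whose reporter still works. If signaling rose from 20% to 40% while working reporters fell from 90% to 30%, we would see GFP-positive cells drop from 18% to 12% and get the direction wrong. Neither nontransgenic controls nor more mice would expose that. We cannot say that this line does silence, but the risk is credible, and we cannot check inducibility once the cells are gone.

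Would a fully working reporter make the percentage safe? Our mice are untreated, so the activity we want may be weak, and a modest rise across many cells could stay below the GFP threshold. We also count only cells that still look like stem cells. Inflammatory signaling encourages differentiation, so the brightest cells may leave our gate, perhaps at different rates in young and old marrow. We can only suspect these effects, but together they could lower the percentage while basal signaling rose, and normal induction by TNF would exclude neither.

We should therefore let an endogenous measurement decide the answer. We should promptly fix cold marrow from every mouse, sort the planned stem cell population, and quantify nuclear p65 blind on a continuous scale, treating each mouse as one replicate. Because p65 can move during handling, we should also save freshly sorted stem cells for NF-κB target transcripts as corroboration. GFP can be recorded alongside, but if the endogenous measures agree, we can be fairly confident of their direction even when GFP points the other way.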